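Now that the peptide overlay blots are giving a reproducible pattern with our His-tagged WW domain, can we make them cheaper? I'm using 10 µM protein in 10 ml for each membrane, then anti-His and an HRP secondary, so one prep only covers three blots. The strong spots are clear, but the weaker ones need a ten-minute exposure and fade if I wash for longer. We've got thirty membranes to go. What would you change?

Yes. I'd cut the volume first and keep the protein at 10 µM. WW domains usually bind with micromolar affinity and dissociate quickly, which fits your fading spots, so simple dilution would probably lose the weak ones.

1. Use 1 to 2 ml per membrane in a heat-sealed bag trimmed to fit. Block first, push out the bubbles and keep the liquid moving. If that covers your membranes, all thirty will take one or two preps instead of ten.
2. Reuse the solution. Keep it at 4°C, spin it before each use and try two or three rounds within a few days. Check against fresh protein, since strong spots can deplete it. Avoid azide, as carryover inhibits HRP.
3. Shorten the time between binding and detection. An HRP-conjugated anti-His removes one incubation and a set of washes, during which your domain is coming off. Try three washes of two minutes in cold buffer, timed identically for every blot.
4. Use a more sensitive ECL substrate. A ten-minute exposure leaves room for improvement, and the gain may let you drop to 2 to 5 µM. Take several exposures so the strong spots aren't saturated.

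Before committing, use duplicate strips carrying strong, weak and negative peptides to compare your current method with the small-volume version at 10, 3 and 1 µM. Include an antibody-only strip, as histidine-rich peptides can bind anti-His. Choose the lowest concentration that preserves the weak spots, then pool enough protein for the whole series and freeze it in aliquots.

If you still need to save more, make the probe multivalent, which slows dissociation considerably. You could use a GST fusion, which dimerises, or biotinylate the domain and preassemble it on streptavidin-HRP at about four to one, starting around 0.1 to 1 µM domain. Either can change the relative spot intensities and reveal extra weak binders, so switch before starting the thirty and recheck the pattern.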